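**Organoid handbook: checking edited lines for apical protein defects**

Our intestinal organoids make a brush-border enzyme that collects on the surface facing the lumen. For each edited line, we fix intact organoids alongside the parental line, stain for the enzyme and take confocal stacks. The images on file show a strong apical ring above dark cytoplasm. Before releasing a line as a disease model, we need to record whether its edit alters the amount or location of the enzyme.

Dark cytoplasm in the parental line means our routine stain cannot detect a loss of enzyme in transit. Fluorophore-conjugated secondaries can miss that sparse pool, while even poor delivery builds a bright ring. Amplify the signal so that a defective line does not pass as normal.

1. After the primary, give five 30-minute washes in PBS with 0.01% Tween-20, since leftover antibody will be amplified too.
2. Secure bound antibody with 4% paraformaldehyde for 20 minutes, then rinse and reblock.
3. Add biotinylated secondary against the primary's host, at 1:250, overnight at 4°C. Repeat the washes.
4. Combine avidin and biotinylated peroxidase (Vectastain Elite ABC), each 1:100, in block without azide, which inhibits peroxidase. Allow 20 minutes for complexes to form, then apply for 25 minutes.
5. Remove free complex with at least four 5-minute washes.
6. Add fluorescent tyramide, 1:50 in prewarmed amplification buffer, for 20 minutes. Each peroxidase deposits many dye molecules nearby.
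7. Stop and wash repeatedly in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20.
8. Mount in antifade and take roughly 0.8 µm confocal sections through entire cells to separate cytoplasm from brush border.

Run parental organoids first, tuning antibody dilution and development until the cytoplasm is clearly above background but has not plateaued. Hold those conditions for every line.

Cytoplasmic signal must fall in organoids lacking the enzyme. A no-primary sample checks for secondary binding and endogenous biotin or peroxidase. Before amplifying another target, inactivate the first peroxidase and block avidin and biotin.

Score the ring separately, using a conjugated secondary on parallel organoids. Record cytoplasm as stronger or weaker, because tyramide is nonlinear, and do not count fine puncta. Support for this method is limited and qualitative, so try both stains on each target. Skip amplification if the routine one shows every relevant pool.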